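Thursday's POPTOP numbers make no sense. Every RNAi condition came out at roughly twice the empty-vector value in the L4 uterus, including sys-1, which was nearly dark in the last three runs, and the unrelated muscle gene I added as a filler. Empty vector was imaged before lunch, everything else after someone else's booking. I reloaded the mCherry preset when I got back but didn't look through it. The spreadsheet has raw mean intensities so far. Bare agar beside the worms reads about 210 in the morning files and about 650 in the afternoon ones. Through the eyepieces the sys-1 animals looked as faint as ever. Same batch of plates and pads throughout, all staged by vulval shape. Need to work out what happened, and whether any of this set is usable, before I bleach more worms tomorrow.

The imaging conditions almost certainly changed over lunch, since RNAi can't triple the agar reading and sys-1 still looked faint.

1. I'll compare morning and afternoon metadata for exposure, gain, binning, offset and lamp power.
2. If those match, I'll check for room or transmitted light by imaging a blank pad with each on and off.
3. I'll subtract each image's background and check for saturation. If sys-1 falls well below the muscle filler, the afternoon set is provisionally usable, normalized to the filler. Subtraction won't correct gain or exposure, so the morning empty vector stays out.

If any L4s remain, I'll reimage empty vector, sys-1 and filler together. Tomorrow's bleach can go ahead, with settings checked by hand and empty vector imaged in every session.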